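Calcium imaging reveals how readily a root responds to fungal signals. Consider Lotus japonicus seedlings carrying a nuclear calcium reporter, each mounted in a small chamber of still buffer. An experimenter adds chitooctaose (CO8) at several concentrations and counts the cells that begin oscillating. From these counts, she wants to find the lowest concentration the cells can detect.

A root alters the solution around it. Its chitinases shorten CO8, and pieces below four residues cause no oscillations, so an uncorrected threshold can be too high. In Medicago, expect about half to vanish within 10 minutes. Slowing that loss makes calcium responses quicker and more sensitive.

The experimenter should therefore incubate seedlings for 30 minutes in 1 mM acetazolamide, a chitinase inhibitor, then deliver CO8 with 1 mM inhibitor still present. The benefit in Lotus needs checking, so she should compare thresholds against solvent-matched roots and include an inhibitor-only control.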